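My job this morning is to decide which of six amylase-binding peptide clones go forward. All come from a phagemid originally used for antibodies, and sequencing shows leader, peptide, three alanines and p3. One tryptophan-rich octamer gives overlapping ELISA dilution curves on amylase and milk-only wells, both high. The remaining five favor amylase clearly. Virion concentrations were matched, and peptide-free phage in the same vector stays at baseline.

I should set the tryptophan-rich clone aside as nonselective in this assay and advance the other five. I would hesitate if it were displayed through the long run of tags and spacers that antibody phagemids often carry. A hydrophobic peptide can bind blocked wells in combination with such a linker, even with clean control phage, and deserves a retest on a minimal spacer. Here, though, the sequence shows only three alanines before p3. There is no long linker to blame or remove.

The ordinary interpretation therefore stands. Matched virion concentrations rule out simply having loaded more of this clone, the baseline control shows that the vector is not sticky alone, and the overlapping curves give no sign of a preference for amylase. It probably binds plastic or something in milk. Bare wells and a different blocker would help distinguish those if we ever need to know.

I'll rank the five by their target and background curves, then have the best synthesized and check their selectivity on the support we plan to use.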